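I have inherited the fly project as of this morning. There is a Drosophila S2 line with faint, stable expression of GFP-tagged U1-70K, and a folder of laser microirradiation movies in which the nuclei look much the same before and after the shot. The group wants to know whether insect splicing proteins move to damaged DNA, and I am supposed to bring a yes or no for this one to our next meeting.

I could say no, but what would these movies look like if the protein could bind damage and were simply tied up on pre-mRNA? They would look just like this. A stripe needs spare molecules, and a faint line may have very few.

So I need to create some spare protein before answering. I'll transfect for higher expression and log each nucleus's brightness before firing. In the faint line, I'll block transcription with 50 μM DRB and, separately, splicing with 100 nM spliceostatin A, for an hour alongside vehicle. Those doses come from human cells, so I must confirm that they work in S2 cells.

My readout will be the background-corrected track-to-nucleus ratio, divided by its value before damage, starting immediately after the shot. Undamaged patches will tell me how far above one counts, and GFP alone should stay flat.

If extra protein and both drugs bring out stripes, I'll photobleach undamaged nuclei to see whether the drugs really increase mobility. I need that check because the idea rests on one human protein in one cell type. Even then, my answer would be that U1-70K can be recruited, with its normal behavior still unsettled.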